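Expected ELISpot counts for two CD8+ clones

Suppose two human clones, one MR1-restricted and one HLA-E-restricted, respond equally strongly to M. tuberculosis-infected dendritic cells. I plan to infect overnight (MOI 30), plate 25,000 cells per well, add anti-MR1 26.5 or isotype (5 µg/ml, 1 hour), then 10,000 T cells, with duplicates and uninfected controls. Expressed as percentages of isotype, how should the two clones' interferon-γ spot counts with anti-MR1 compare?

Let's start with what ELISpot was built for: mixed blood cells in which responders are rare, so each leaves a separate spot. We are using clones, where every cell could respond. If most of our 10,000 did, the spots would merge, the isotype count would be too low, and we would underestimate blocking. However, often only a fraction of cloned cells score against infected targets, where antigen is limited. Several hundred separate spots are workable, and confluence would be obvious on the membrane, so we need fewer cells only if we see it.

Next, could the antibody suppress the dendritic cells, the T cells or the readout generally? To erase the difference between clones, that effect would have to rival specific blockade. We are using an ordinary concentration, 5 µg/ml, of an antibody that binds the scarce surface MR1 and obstructs its recognition by the T cell receptor. It has no evident route to disrupting peptide presentation by HLA-E or interferon-γ capture. The isotype accounts for generic immunoglobulin effects, and our HLA-E clone would expose anything peculiar to this antibody preparation. Broad suppression is therefore unlikely, and we would recognise it.

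Now we follow the two signals. Overnight infection supplies both riboflavin-pathway ligands for MR1 and antigen for HLA-E. An hour lets the antibody bind surface MR1, and leaving it in the well covers molecules that arrive later. Only one clone loses its stimulus.

So we expect the MR1-restricted clone to fall sharply, as a rough estimate to 0–30% of its isotype count, while the HLA-E-restricted clone stays near 100%. We calculate each percentage after subtracting that clone's uninfected background, and read the difference as selective blockade of MR1-dependent recognition.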